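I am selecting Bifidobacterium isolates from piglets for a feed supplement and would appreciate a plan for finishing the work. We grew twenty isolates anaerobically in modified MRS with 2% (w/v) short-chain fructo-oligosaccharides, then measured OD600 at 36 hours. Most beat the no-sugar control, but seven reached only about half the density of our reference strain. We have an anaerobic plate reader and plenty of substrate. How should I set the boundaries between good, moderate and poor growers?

Find out how yield depends on concentration before you set any boundaries. Your screen assumes that growth levels off once sugar is plentiful, but final biomass can peak well below 2% and then decline. The loss can approach half, which is about the gap you are trying to interpret. Evidence for this is narrow and does not establish it for your substrate, so test it as follows.

1. Prepare 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2% substrate, keeping medium strength constant. The whole range matters, because too little sugar also lowers yield.

2. Inoculate the reference and the seven low isolates at the same starting density. Include uninoculated blanks, no-sugar controls and lactose controls.

3. Record curves from three independent cultures for about 72 hours. Growth can pause and resume, so your 36-hour reading may not be final.

4. Plot blank-corrected final OD against concentration for each isolate, and confirm each peak in a separate run.

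5. Rescreen the collection near the peak and at one other concentration, since optima may differ. Give any isolate the full series before labeling it moderate or poor.

6. Calculate shortfall as 1 − (OD at the screening concentration / peak OD). Use each isolate's own measurements, because no general correction factor exists.

7. Apply the same grade boundaries to the screening and peak values. Report both with their concentrations, and identify isolates that change category. Where only one concentration was tested, state that the result may underestimate maximum yield.

8. If yield declines, measure starting and final pH and residual sugar, titrate lactose alongside, and try substrate from another supplier. A simple acid ceiling predicts a flat yield, so acidification should not be assumed, although pH, osmotic effects and impurities all remain possible. Fermentation product assays cannot replace the series, because product levels can stay similar while biomass changes.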